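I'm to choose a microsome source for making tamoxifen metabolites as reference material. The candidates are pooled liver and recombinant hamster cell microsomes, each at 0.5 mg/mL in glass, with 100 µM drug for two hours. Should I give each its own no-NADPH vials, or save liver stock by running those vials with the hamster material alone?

I'd be judging production by disappearance, and disappearance has several contributors. Whenever a total is credited to one of them, it absorbs whatever the blank fails to reproduce. Seaweed chemists meet this when they weigh a calcium precipitate as alginate, although other polysaccharides come down too.

My equivalent of that extra weight is drug lost without metabolism. As it happens, liver microsomes can lose about a third more of the dose without NADPH than hamster microsomes do. The evidence is thin and the reason unknown, but with the economical design I could pick liver for turnover that never occurred.

So I'll take the first way. Glass and matched protein don't make backgrounds equal, and a borrowed control won't support even a provisional ranking. Each source gets vials with and without NADPH, sampled at zero and two hours and extracted identically. I'll divide the difference in remaining parent by starting parent within each source. Since products are what we want, I'll also quantify them against authentic standards before choosing.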